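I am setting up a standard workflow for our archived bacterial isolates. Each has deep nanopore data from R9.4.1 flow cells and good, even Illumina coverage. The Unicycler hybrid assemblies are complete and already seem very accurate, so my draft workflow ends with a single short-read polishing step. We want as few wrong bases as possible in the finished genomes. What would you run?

What catches my eye is that your R9.4.1 reads never get to polish the sequence. Unicycler uses them mainly to bridge short-read contigs, and your last step returns to short reads. Errors in places those reads cannot resolve, most likely repeats, will persist. That usually means several dozen per genome when single figures are achievable.

I would build the workflow this way.

1. Pass every assembly through medaka once, however good it looks, selecting the model that fits its basecaller.
2. Accept the temporary deterioration. Errors may number in the thousands, but most are homopolymer indels within easy reach of Illumina data.
3. Always finish with NextPolish or POLCA, preferably for four rounds. Do not substitute Pilon or ntEdit, which can turn the gain into a loss.
4. Flag any isolate with shallow or patchy short-read coverage, because medaka's errors may remain there.

Support for this comes from a narrow range of genomes and does not cover R10 reads or newer polisher versions. On a few isolates, compare finished assemblies with and without medaka, and examine conflicting sites using both read types.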